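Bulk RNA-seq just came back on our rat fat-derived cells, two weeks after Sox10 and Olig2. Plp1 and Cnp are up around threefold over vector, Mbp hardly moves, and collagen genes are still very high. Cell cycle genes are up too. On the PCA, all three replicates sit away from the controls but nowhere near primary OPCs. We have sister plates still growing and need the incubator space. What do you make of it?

It looks like a weak, partial response in cells that remain stromal, though bulk RNA can't exclude a few real converts. Sox10 alone can drive proliferation, and these cells already express Cnp, Plp1 (as DM20) and some Mbp. Converts usually take three to four weeks to appear, so keep two plates going.

1. Stain a spare plate now for Sox10 and Olig2. Few double-expressing cells means that delivery needs improving.
2. Keep the two in serum-free medium with EGF, PDGF-AA and FGF2, and stain for myelin-associated glycoprotein (MAG) at four and six weeks, alongside vector controls. Look for small, branched positive cells, since O4 also labels unconverted Sox10-expressing cells. MAG may stay sporadic with this pair, in which case add Zfp536.
3. Freeze the rest to clear the space.

Meanwhile, check Mag, Ptprz1 and Myrf against Mpz and Prx in your data, because Schwann-like cells also express Plp1, Cnp and Mag.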